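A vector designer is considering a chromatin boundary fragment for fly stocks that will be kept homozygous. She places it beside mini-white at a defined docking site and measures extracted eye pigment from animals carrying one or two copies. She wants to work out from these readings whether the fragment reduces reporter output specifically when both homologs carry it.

Both readings come from flies carrying the fragment, so neither reveals how the reporter itself responds to homozygosity.

Let B be the pigment of a fragment-free heterozygote at this site. Its homozygote gives gB. Copy counting suggests g = 2, but mini-white can greatly exceed that, depending on position. Pigment alone cannot tell whether pairing or a nonlinear readout is responsible.

Suppose the fragment divides output by r in either genotype, and by a further factor s in homozygotes. Her readings are then B/r and gB/(rs), giving:

Test heterozygote/homozygote = s/g.

One ratio cannot determine two unknowns. A doubling fits g = 2 with s = 1, but also g = 10 with s = 5.

The empty reporter at the same site supplies what is missing:

Control heterozygote/homozygote = 1/g.

Dividing the test ratio by the control ratio leaves s. She should therefore measure all four genotypes, matched for age and sex, and propagate their errors. An s clearly above 1 indicates pairing-sensitive silencing of the eye reporter at this site. Every other site needs its own g.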